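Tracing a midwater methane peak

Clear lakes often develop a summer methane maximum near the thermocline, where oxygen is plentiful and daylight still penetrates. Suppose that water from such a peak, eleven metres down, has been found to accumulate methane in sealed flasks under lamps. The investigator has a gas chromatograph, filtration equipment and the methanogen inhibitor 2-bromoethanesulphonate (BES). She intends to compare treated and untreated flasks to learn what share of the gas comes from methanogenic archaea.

Measure the methanogens directly before interpreting any inhibitor response. Collect cells at the beginning and end, particularly from untreated flasks, and assay genes and transcripts for mcrA and methanogen 16S rRNA. If sufficiently sensitive assays find none, a minor contribution is supported. Expression accompanied by slower production under BES indicates some contribution but does not establish the share.

This evidence is essential because BES can raise methane production in lit, oxygenated water, occasionally by tens of times, even where no methanogen activity is detectable. If it blocks a fraction e of methanogenic production M while adding net production S through other processes, then:

control rate − BES rate = eM − S

Subtraction therefore underestimates M whenever stimulation occurs. Even with complete inhibition, matching rates could conceal substantial methanogenesis.

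Build the incubation around that possibility. Prepare treated and untreated flasks for both light and darkness, and a sterile-filtered pair of treatments to test for abiotic production. Expose another set to about 500 µmol photons per square metre per second. A similar response to bright light and BES points toward phototrophs, though light also slows methane oxidation.

Harvest triplicates at several times within 24 hours and record oxygen. Test slope differences in both directions. Longer incubations need piecewise regression because net production and consumption can alternate.

Next, compare transcripts relative to recA. Include phnJ for methylphosphonate cleavage, pmoA for oxidation, and the protochlorophyllide and chlorophyllide reductases, DPOR and COR. Induction of these reductases by BES signals effects beyond methanogens.

Where oxidation is negligible, obtain each treatment's source signature from methane concentration C and carbon isotope value δ:

δsource = (Cfinal × δfinal − Cinitial × δinitial) / (Cfinal − Cinitial)

Both methanogenesis and stimulated production can give values below −55‰.

Repeat across dates, since stimulation is too variable for a fixed correction. Its photosynthetic origin is tentative, cancellation is inferred, and the dark and filtered controls are proposed checks. Without independent evidence, report only the net BES effect.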